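Normal mouse immune cells, a hasty reader might conclude, contain no LRRK2. An antibody stain that finds this protein in human cells can give them no more signal than cells with the gene deleted. Yet it is there, probably in amounts too small to register. A test adequate for one subject can turn another's "less" into "none".

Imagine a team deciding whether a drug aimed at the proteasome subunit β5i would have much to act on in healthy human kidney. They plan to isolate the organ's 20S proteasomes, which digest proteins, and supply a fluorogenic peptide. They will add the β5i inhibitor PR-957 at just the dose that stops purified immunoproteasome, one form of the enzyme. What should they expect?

They too are borrowing a setting from one subject, and anything needing a stronger push may be overlooked. Immunoproteasome stands in for the human cells, and the kidney's other β5i-bearing forms for the mouse cells. The team will probably see too little inhibition, credit the surviving activity to standard proteasomes, and underrate the kidney's exposure to their drug.

The awkward form, called β1–β2–β5i after its catalytic subunits, needs more PR-957 than its β5i-bearing relatives, according to limited work on engineered cells. Unlike the mouse cells, it has the target available but is harder to inhibit. The team should obtain it pure and test doses from 10 nM to 10 µM, then use one that stops it completely while leaving standard proteasomes working.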